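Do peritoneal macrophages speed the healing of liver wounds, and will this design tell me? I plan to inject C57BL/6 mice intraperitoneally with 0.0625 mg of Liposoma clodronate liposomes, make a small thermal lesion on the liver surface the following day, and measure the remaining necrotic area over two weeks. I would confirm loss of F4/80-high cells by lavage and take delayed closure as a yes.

You would be wounding a liver that has already lost most of its Kupffer cells, which lavage cannot reveal. It then refills with TIM4-negative cells, which I think come from monocytes.

Count total and TIM4-positive macrophages in liver, omentum and lavage 24 hours after liposomes or PBS, using four mice each. Repeat at your endpoint, keeping TIM4-negative Kupffer cells in the gate. Crediting cavity cells requires independent evidence, which adding them back might help supply. With your present design, report any delay as an effect of macrophage loss across tissues, including the liver.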